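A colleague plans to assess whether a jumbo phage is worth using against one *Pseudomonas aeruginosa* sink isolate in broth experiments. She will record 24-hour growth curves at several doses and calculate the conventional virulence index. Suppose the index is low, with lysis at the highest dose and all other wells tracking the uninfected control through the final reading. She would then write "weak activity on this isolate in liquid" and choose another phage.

Her reading would be correct. A low index is deceptive when a phage lyses cultures after the control enters stationary phase, as some *P. aeruginosa* jumbo phages do, because integration has already stopped. In her scenario, the lower doses do nothing for the entire day. There is no late collapse for a longer window to capture, and the need for a high dose is real weakness under these conditions. Her wording properly confines the verdict to this isolate in liquid. She should report the index and move on to another phage.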